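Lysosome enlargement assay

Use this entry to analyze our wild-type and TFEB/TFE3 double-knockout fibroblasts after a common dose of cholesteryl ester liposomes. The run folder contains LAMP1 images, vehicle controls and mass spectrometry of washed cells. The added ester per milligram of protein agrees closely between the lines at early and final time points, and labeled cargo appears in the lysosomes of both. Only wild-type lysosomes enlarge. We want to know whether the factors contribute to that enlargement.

1. Read the lipid measurements first. Poor delivery can mimic protection when knockouts take up less, as these can even when fed. Labs disagree on that deficit, so check it for each new pair. Here the internal loads agree.
2. Keep the common dose, because it already delivers comparable cargo.
3. Compare the treated-minus-vehicle change in area between genotypes across independent experiments, so that baseline size differences are accounted for.
4. Report a reliably smaller knockout response as support for a role after uptake, since the lipid reached both lines' lysosomes.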